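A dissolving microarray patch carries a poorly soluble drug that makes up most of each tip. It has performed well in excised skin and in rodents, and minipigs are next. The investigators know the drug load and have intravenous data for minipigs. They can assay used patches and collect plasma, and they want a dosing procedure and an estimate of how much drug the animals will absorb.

Let L be the load, p the fraction inserted, s(t) the fraction of inserted drug released from the backing by removal time t, and a the fraction of that deposit eventually absorbed. The absorbed dose is then L × p × s(t) × a.

Reusing the rodent schedule with a discount for insertion adjusts p while assuming that s(t) is unchanged. Yet release requires hydration, which for these tips can take hours in soaked skin and days in living minipigs. If s(t) is near zero, so is the product, and the prediction can be more than twentyfold too high.

It follows that t must be varied in the live animal. Compare 24 hours, 48 hours and a longer period, inspecting tips and assaying residual drug R. Image insertion where possible, because low p mimics low s(t). Select the earliest tolerated removal at which tips are absent, R has plateaued and plasma drug persists. The time course is poorly characterized, so measure it for each formulation.

Finally, L − R includes surface losses and unabsorbed drug, making it an upper bound. Since the area under the plasma curve (AUC) equals absorbed dose divided by clearance, constant clearance gives F = (patch AUC / L) / (intravenous AUC / intravenous dose).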